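The tough cuticle of *C. elegans* yields to warm detergent and proteinase K, but the RNA inside can be fragmented by the time it is recovered, probably by nucleases not yet inactivated. Its concentration looks normal. Whenever a sample remains reactive during processing, good recovery can conceal a change of form.

**Worked case**

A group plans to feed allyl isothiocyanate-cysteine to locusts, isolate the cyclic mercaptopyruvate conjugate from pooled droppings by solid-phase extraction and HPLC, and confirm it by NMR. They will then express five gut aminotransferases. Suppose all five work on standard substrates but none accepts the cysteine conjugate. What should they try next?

The enzyme choice rests entirely on processed material, which, like the worm RNA, may have changed during recovery. In beetles, the corresponding sulforaphane product forms during purification from a 4-amino analogue retaining the cysteine nitrogen. That conversion is spontaneous, so inactivating enzymes is no cure. If locust samples behave similarly, screening more aminotransferases could be wasted work.

Because the isolated compound does not establish transamination, they should return to fresh crude extract and search by LC-MS 0.984 Da below it. They should also feed the [¹³C₃,¹⁵N]cysteine conjugate. A lighter species that gains four daltons would favor oxidation of the amino group, perhaps by an L-amino acid oxidase. Before cloning again, they should test whether tissue extracts require oxygen or a keto acid, following both products over time.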